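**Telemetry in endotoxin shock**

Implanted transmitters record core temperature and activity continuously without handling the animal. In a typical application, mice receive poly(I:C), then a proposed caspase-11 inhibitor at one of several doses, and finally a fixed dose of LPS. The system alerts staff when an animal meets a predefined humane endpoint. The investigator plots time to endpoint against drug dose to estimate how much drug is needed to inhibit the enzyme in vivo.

The meaning of this curve depends chiefly on the fixed LPS dose. Moderate challenges can remain TLR4-dependent after poly(I:C), so even precise recordings may be measuring TLR4 blockade. Before varying the drug, establish the minimum challenge at which primed *Tlr4*−/− mice dependably reach endpoint, recording for more than two days. Explore around 25 mg/kg in PBS, since this single-colony estimate may shift. Require a residual advantage in *Casp11*−/− mice, but expect to lose most of them. Hold that challenge constant, and check that the drug response persists in animals lacking TLR4.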